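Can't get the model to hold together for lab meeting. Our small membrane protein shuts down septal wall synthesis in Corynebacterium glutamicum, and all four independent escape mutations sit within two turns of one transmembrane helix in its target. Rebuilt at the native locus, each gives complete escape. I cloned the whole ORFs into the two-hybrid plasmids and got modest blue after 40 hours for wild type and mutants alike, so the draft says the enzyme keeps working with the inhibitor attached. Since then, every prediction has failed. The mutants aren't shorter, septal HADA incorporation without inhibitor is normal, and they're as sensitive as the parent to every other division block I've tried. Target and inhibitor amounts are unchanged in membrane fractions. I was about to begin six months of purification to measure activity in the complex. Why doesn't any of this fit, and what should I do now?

Most likely the mutants simply no longer recruit the inhibitor. Four complete escape mutations within two helical turns look like a binding site, and normal length, HADA labelling and sensitivity to other blocks all fit an otherwise ordinary enzyme. Only the two-hybrid disagrees, and full-length proteins can stay equally blue when septal recruitment is lost, perhaps through overexpression or additional contacts. Modest blue at 40 hours may also be background.

Postpone the purification. First image a functional fluorescent inhibitor in the parent and your native-locus mutants, and score the fraction of independently marked division rings containing it. Diffuse inhibitor with intact rings means failed recruitment, provided the fusion is intact and similarly abundant.

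Next find the smallest stable piece that still localises, toxic or not, starting with the transmembrane segment. If one does, repeat the two-hybrid with it beside the full-length protein, since it may expose a hidden defect. Use quantitative β-galactosidase assays, including an unrelated membrane protein and a known partner of the target. If wild type barely beats the unrelated control, that pairing tells you nothing about binding.

Then do co-immunoprecipitation from your native-locus strains with the tagged segment, or failing that the whole inhibitor. Induce briefly, solubilise membranes in about 1% DDM, include an untagged control, and compare target recovered per bait. If wild type doesn't survive extraction, try digitonin or crosslinking in cells. Loss of recovery in the mutants supports a binding defect. If recruitment and binding persist even at low inhibitor levels, the helix may transmit the inhibitory signal, and purification becomes worth reconsidering.

For lab meeting, present the helix as a candidate binding site, with the failed predictions as evidence against hyperactivity. Add a helical wheel to show whether the four residues share a face.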